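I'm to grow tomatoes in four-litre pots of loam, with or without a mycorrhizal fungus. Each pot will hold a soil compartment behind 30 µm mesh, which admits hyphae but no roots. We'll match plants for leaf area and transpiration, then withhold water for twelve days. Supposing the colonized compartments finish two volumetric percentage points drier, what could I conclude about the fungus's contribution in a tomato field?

The obvious worry is that colonized plants are simply thirstier, but matching their transpiration deals with that.

What gives me pause is that I'm measuring movement across a boundary that the field doesn't have. When an apparatus obstructs the control, anything that gets past the obstruction looks beneficial, even if it only brings things back to normal.

My boundary is the mesh. Drying loam can lose hydraulic contact with it, probably by shrinking away, so it can behave like a partial air gap however well I pack both sides. Water is then stranded in the controls, while hyphae apparently bridge the break. I could end up crediting the fungus with two points of water that would have flowed to the roots unaided in a field.

So I can't extrapolate until I've measured the barrier. I'll pack replicate fungus-free cores, 5 cm tall, at the pots' bulk density, half with mesh at mid-height. After saturating them, I'll let them evaporate from the top, logging tensiometers 1.25 cm above and below the middle and weighing twice daily.

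At harvest I'll measure water content inside and outside each compartment. Using the retention curve, I'll treat the outside value as the upper tensiometer reading and predict the inside value with and without mesh. Controls should match the mesh prediction. If colonized compartments match the no-mesh prediction, bridging is explanation enough, and only drying beyond it would suggest an extra benefit.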